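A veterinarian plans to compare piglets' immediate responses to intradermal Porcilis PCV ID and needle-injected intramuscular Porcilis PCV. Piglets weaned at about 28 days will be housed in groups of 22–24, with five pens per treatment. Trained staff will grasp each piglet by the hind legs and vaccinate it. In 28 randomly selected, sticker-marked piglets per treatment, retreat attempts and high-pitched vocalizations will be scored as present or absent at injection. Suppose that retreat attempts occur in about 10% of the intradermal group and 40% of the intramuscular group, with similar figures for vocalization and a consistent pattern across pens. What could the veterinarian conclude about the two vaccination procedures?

Being lifted by the hind legs can itself make piglets struggle and squeal, so some responses will reflect handling. However, both groups are held the same way, so restraint does not explain a fourfold difference. The figures correspond to about 3 versus 11 of 28 piglets, which leaves the size of the effect imprecise, but consistency across five pens per treatment argues against one unusually reactive pen.

The veterinarian can reasonably conclude that the intradermal procedure provokes fewer immediate aversive responses, consistent with less pain or distress at injection. This applies to each procedure as a whole, including its device, volume and formulation, and favours intradermal vaccination for welfare at the moment of administration.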